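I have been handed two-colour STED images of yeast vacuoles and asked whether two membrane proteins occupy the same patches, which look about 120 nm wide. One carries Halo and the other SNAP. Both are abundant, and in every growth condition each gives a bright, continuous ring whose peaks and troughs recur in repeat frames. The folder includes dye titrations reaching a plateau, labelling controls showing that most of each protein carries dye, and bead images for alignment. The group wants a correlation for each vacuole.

A hasty switch to confocal GFP for one partner would blur the very patches I am meant to compare. At about 250 nm resolution, neighbouring 120 nm patches could merge.

That switch makes sense when a protein is so scarce that STED reduces it to scattered dots. Chance detection then dominates its profile and drags correlation towards zero. In that case I would give Halo and STED to the membrane marker and record the scarce partner confocally.

Here both proteins are abundant and form continuous rings in every condition. The repeat frames show that photon noise is modest, and the labelling controls cover what repeats cannot, namely whether many molecules lack dye. Both profiles are fit for correlation.

I will use the dual STED images as they are. I will check registration with the beads, trace each membrane, sample both intensities along it, and calculate Pearson's r. Then I will compare with circularly shifted profiles and report the distribution alongside intensity, matching vacuole sizes and treating contacts separately.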